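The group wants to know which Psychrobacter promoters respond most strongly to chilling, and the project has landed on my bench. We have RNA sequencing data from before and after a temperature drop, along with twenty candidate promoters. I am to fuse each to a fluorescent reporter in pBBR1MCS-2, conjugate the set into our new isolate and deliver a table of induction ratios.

These fluorescence readings will come from cells that have copied the reporter plasmid over many generations. Psychrobacter may not copy pBBR1MCS-2, broad host range notwithstanding, so I could build twenty fusions and get no strains. Adding a replication module from a native Psychrobacter plasmid can solve that, which makes such a shuttle my starting point. Other groups' outcomes are mixed, and plain pBBR1 works in at least one strain. I'll therefore try both empty in our untested isolate, verify intact plasmid and score retention over the assay period before making any fusions.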